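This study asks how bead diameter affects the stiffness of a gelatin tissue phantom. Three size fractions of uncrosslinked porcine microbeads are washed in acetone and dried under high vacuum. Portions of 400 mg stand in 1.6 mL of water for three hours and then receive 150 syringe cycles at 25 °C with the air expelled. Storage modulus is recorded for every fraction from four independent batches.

The analysis will treat the moduli as direct measures of how each size fraction gels under the stated mixing. Drying history would matter if powder were sheared immediately after meeting water, because high vacuum slows wetting and so delays bonding. Here every portion stands in water for three hours, well beyond the hour normally allowed to remove that delay. The drying procedure will stay as written, and no adjustment for it is needed.

1. Use the reading taken immediately after mixing, at 25 °C, 1 Hz and 0.5% strain, as the outcome.
2. Average any repeat readings within each batch and fraction, so that they are not counted as independent samples.
3. Fit log modulus with size fraction as a factor and batch as a block, and inspect the residuals.
4. Report ratios between fractions with 95% confidence intervals, using Tukey's adjustment, and plot every value against measured diameter.

Samples will be excluded only for recorded faults, such as leaks, trapped air or a miscounted mix. Consistent differences will be attributed to bead size.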